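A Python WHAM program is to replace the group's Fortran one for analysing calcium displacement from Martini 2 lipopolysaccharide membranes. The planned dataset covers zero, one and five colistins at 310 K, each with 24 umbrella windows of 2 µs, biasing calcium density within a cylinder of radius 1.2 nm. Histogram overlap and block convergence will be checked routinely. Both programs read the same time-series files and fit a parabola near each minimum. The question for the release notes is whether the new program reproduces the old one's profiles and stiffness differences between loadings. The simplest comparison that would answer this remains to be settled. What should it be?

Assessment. The release claim concerns two calculations on identical input. Slow lipopolysaccharide rearrangement, incomplete calcium exchange and the crude electrostatics of Martini 2 could all affect the physical meaning of the profiles, but they reach both programs through the same files. Further simulations would therefore add nothing to this comparison. For the same reason, sampling error is too generous a standard for agreement, since the programs should differ only by numerical error.

Apart from the code, the runs could differ in their conventions, including energy units, the factor of one half in the harmonic bias, and whether the coordinate is read as a density or a count within the 1.2 nm cylinder. Any such mismatch would visibly distort the profiles, so a direct comparison already tests for it. The arbitrary free-energy zero is harmless and disappears when both curves are referenced to the same bin.

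Bin edges, stopping tolerance and the parabola's fitting range could also shift the curvature without either program being wrong. These are ordinary inputs that can be given the same values. A shared offset in stiffness could cancel when loadings are subtracted, but the individual stiffnesses are produced along the way and would expose it. An error inherited by both programs would go unnoticed, yet the stated claim is reproduction, which does not require an independent analytical benchmark.

Testing only one loading would save almost no effort and would leave the differences between loadings untested. All 72 windows will already exist, and WHAM is cheap to run on them.

The plan is to run each program once on the zero, one and five colistin datasets at 310 K with identical settings. The release notes will give the largest pointwise discrepancy between aligned profiles over the sampled range, alongside both sets of stiffnesses and their differences. Agreement within about 0.01 kT, and to the reported precision for the stiffness values, would establish reproduction with high confidence.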